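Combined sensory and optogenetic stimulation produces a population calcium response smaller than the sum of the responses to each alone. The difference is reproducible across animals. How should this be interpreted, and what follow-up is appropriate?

This is sublinear summation of the calcium signal. Recruited inhibition, as in cortical normalisation, is a likely explanation, but reproducibility alone cannot establish it because measurement ceilings reproduce too.

The main possibilities make different predictions:

- Circuit suppression can affect weakly responding cells and push combined responses below the response to one input alone. Look for this in your existing single-cell data first. In layer 2/3 barrel cortex, the shortfall tends to fall on untuned and oppositely tuned cells, while well-driven cells sum about linearly. Other circuits may differ, so plot shortfall against independently measured sensory responsiveness before assuming uniform suppression.
- Indicator or firing saturation mainly affects the strongest responders and should ease with weaker inputs. Check whether those cells reach higher fluorescence at other times.
- Analysis can inflate the predicted sum. Subtract blank trials from every condition, select cells on independent trials, and vary the neuropil correction.

Next, I would cross three or four light levels with three or four sensory strengths, including zero for each, with about 25 interleaved trials per combination. Sublinearity well below the fluorescence ceiling supports a neural interaction, and the curves help distinguish divisive scaling from a fixed subtraction. Include an opsin-negative control for effects of the light itself.

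If ambiguity remains, record spikes electrically in a subset. Additive spikes with sublinear fluorescence implicate the indicator. Save interneuron recordings or manipulations until the effect holds up, and meanwhile report the shortfall with a confidence interval across animals, leaving the mechanism open.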